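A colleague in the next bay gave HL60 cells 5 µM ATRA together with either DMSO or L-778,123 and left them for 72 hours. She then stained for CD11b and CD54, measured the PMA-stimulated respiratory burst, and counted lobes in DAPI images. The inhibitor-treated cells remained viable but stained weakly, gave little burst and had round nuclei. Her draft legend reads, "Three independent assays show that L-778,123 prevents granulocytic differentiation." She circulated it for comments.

The legend goes beyond the data, because this compound can suppress all three assays in cells that are differentiating. Continuous treatment reduces surface markers and burst and leaves hardly any segmented nuclei, even while granulocytic genes are strongly switched on. The likely reason for the weak staining is that vesicles need prenylated proteins to carry markers to the membrane, although that explanation has not been shown directly. Agreement among these assays therefore cannot establish a block.

The essential missing measurement is mRNA. She should repeat the experiment with untreated and inhibitor-only cultures added, and harvest on Day 3 for RT-qPCR of ITGAM, ITGB2 and JAML. Including genes that ATRA normally lowers or leaves unchanged would show whether the wider pattern is preserved. For each sample, she should take ΔCt as Ct(target) − Ct(reference), deduct the untreated ΔCt to get ΔΔCt, and plot 2^(−ΔΔCt). The reference must be shown to be stable, given that maturing cells contain less RNA and express ribosomal genes more weakly.

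The same repeat should include a washout. She should prepare both ATRA conditions twice and move one set into medium free of both agents at 24 hours, which is long enough at her ATRA dose. On Day 3, she should stain and measure burst in both sets. These responses should emerge after washout, whereas the nuclei are expected to stay unlobulated. The lobe counts belong in a separate panel.

If induction greatly exceeds the two new controls and mirrors ATRA with DMSO, the legend should say that the differentiation program proceeds. "Prevents" is justified only if transcription of the panel also fails in viable cells. Intermediate results must be judged against her variation between experiments, as no threshold has been validated.

Neither addition replaces the other, since RNA leaves function unproven and washout leaves a reversible block possible. Cell counts offer no shortcut, because the inhibitor halts growth by itself.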